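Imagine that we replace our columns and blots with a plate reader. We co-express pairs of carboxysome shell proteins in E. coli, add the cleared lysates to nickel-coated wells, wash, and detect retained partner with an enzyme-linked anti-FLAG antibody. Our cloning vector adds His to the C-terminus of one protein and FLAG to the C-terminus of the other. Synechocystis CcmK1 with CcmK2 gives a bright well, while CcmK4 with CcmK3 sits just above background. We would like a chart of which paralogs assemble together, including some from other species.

The usual approach is to keep one vector for every pair and read brightness as compatibility. Its flaw is that identical tags do not affect all proteins identically. Each well reports partner held by captured bait, just as a blot does, so it inherits the same dependence on tag position.

Look at our dim well. CcmK4 with a C-terminal tag appears to be proteolysed, and less of it is recovered when CcmK3 is present. Putting both tags at the same end also lowers the partner signal. For this pair, put His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3.

For each unfamiliar pair, begin by expressing the subunits singly, with a short tag at either end. Run gels to find insolubility and extra bands, because a plate reader cannot show you clipping. Keep the insoluble proteins, as a partner may rescue them.

Next comes the step that counts most. Co-express all four combinations: N with N, N with C, C with N, and C with C. Start with a separate T7 promoter and terminator for each gene, growth at 37°C, and 0.2 mM IPTG for three to four hours.

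On the same plate, include the bait co-expressed in His-tagged and FLAG-tagged forms. That tells you how bright efficient mixing is. A real partner can be dimmer, as CcmK3 should be.

Then check the captured bait from a parallel purification on a gel. Without bait, a dark well says nothing about compatibility. Choose the arrangement with abundant, intact bait and the highest partner signal, and only then fill in your chart or make mutants.

Remember that the same-end penalty rests on qualitative blots and has no established mechanism, so let your own screen decide. To confirm a shared hexamer, isolate and dissociate it by native mass spectrometry. Even that leaves incorporation into native shells unproven.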